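To obtain plants with doubled chromosomes, breeders shake stem pieces in a drug that blocks cell division. Some shoots can double with solvent and shaking alone, possibly because of stress, so the drug deserves credit only for the excess. More generally, the procedure that brings an agent to its target may itself produce the expected result.

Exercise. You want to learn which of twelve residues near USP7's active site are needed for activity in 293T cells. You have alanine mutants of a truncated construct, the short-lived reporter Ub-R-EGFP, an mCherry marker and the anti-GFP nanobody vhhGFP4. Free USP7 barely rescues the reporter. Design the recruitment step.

Solution. Every mutant must be brought to its target, and that act may have an effect whether or not the cargo works. Tethering corresponds to shaking, catalysis to the drug, and green cells to doubled shoots. If tethering suffices, essential residues will seem dispensable.

With standard vhhGFP4, it very nearly does suffice. Dead USP7 gives almost the active signal, possibly by shielding the reporter, so even strong inhibitors look ineffective. Nanobody alone reveals only part of this background. Unlike the breeder, you cannot usefully subtract it, because hardly any excess remains.

Loosen the tether instead. Introduce R35Q, at the arginine just before the nanobody's conserved framework 2 tryptophan, and attach mCherry followed by USP7. Expect to give up about half the active rescue. Verify that wild-type and dead enzyme separate well, then compare each mutant with both at equal mCherry.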